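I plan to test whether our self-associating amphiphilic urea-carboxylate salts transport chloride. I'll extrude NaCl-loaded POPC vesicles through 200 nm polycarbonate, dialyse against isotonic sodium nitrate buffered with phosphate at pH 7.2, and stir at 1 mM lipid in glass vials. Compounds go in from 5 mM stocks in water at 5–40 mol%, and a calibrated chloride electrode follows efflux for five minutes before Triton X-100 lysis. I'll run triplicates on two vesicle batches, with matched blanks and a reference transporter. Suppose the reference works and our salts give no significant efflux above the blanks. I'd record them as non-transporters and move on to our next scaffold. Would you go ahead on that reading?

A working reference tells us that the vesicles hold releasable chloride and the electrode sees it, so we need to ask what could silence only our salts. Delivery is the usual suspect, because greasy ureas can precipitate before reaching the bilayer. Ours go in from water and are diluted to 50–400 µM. That makes sudden precipitation unlikely, but does dissolving in water mean that they are available to the membrane? These molecules self-associate, and at 5 mM even a clear stock may hold assemblies with their greasy parts buried and their ureas bound to neighbouring carboxylates. If those come apart slowly on dilution, little compound may enter the bilayer in five minutes. Going up to 40 mol% could simply supply more assemblies, and a second vesicle batch would repeat the result. The reference is a different molecule, so it says nothing about how ours arrive.

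A flat trace could therefore reflect either the compound or the way we made its stock. To separate these, we need a solvent that competes for hydrogen bonds and dissolves the hydrophobic parts, such as DMSO. Mostly aqueous stocks do work in some assays, so this is a risk to check in our own system.

Before dropping the scaffold, I would compare the water stocks with 5 mM stocks in neat DMSO, added directly to stirred vesicles from one batch. I would start at 10 mol%, about 2% DMSO, and increase the dose until matched solvent blanks begin to leak. Efflux only from DMSO would mean that activity depends on delivery. If both stay flat, we can record no detectable transport from either stock and move on.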